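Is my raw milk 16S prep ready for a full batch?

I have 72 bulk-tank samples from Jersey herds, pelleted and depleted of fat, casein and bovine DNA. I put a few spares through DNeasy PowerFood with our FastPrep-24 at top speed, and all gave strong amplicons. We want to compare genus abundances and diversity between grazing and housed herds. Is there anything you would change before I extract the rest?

Yes, add an enzyme digestion ahead of the beads. Without it, expect smaller shares of Staphylococcus and Streptococcus and lower Shannon diversity, probably because some walls withstand even top speed. Your amplicons would look just as strong, yet extraction differences can rival the differences between milks.

Take up each pellet in 450 µL Solution MBL containing 100 U mutanolysin plus lysozyme. I suggest 25 µg/mL final lysozyme. The published dose is ambiguous about stock versus final concentration, so write down your choice and stick to it. Shake at 350 rpm for 30 minutes at 37 °C. Add 10 µL of 12.5 mg/mL proteinase K and shake for another 30 minutes at 55 °C. Half an hour each is enough.

Next, heat at 70 °C for 10 minutes, move everything to a PowerBead tube and beat. Finish the kit's purification, leave 35 µL PCR-grade water on the membrane for a minute at room temperature, and elute at 13,000 × g for a minute. Keep both beads and column, or low-count milks may yield several times less amplicon.

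Settle the speed first, as the harshest setting need not be the most accurate. Put a whole-cell mock with staphylococci, streptococci, Gram-negatives and Corynebacterium through this procedure. Give some tubes 10 seconds at 4 m/s and others six 30-second runs at 6.5 m/s, with a minute on ice halfway. Pick the setting that best matches what went in. Also keep first-stage PCR to the fewest cycles that reliably amplify your weakest samples, because overcycling lowers diversity.

The evidence is limited and other labs' experience is mixed, so try replicate portions of one Jersey milk with and without digestion. Look at genus shares, generalized UniFrac and effective Shannon diversity, which is exp(−Σ p ln p) over taxon proportions p. Skip digestion only if its effect falls within replicate noise.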